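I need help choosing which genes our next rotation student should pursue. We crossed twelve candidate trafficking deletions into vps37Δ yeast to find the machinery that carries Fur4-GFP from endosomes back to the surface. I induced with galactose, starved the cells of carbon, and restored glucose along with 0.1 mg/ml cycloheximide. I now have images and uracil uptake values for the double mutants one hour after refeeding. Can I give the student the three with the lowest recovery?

Please repeat the assay before choosing. At that dose, cycloheximide keeps Fur4 inside even in vps37Δ cells with intact recycling machinery. An irrelevant deletion and an essential one could both give baseline recovery, so your bottom three may reflect only noise.

Induce for 90 minutes, then use a 20-minute glucose chase to limit further synthesis. Measure uptake, and remove carbon for about an hour, until the rims disappear. Divide each culture between glucose alone and glucose with the drug. Collect images and uptake readings at about 3, 10, 30 and 60 minutes, scoring recovery as 100 × uptake / pre-starvation uptake.

Include the vps37Δ single mutant in every run. It should regain rims and transport only in the drug-free half. Wild type cannot fill this role, because it delivers Fur4 to the vacuole.

Rank the candidates by their drug-free recovery relative to vps37Δ, favoring those in which Fur4 visibly went in and stayed in. Do not favor short-lived proteins just because cycloheximide stops the return, as nobody knows how that block works.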